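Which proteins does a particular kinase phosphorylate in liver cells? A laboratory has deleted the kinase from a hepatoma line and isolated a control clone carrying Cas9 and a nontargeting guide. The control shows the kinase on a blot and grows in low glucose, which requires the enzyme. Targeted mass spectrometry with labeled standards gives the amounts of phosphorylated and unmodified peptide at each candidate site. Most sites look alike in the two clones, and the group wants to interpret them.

The usual approach subtracts knockout from control and dismisses the unchanged sites. Its flaw is that it tests only the amount of kinase the control happens to contain. A selected clone may retain a small share of the parental amount, yet enough to give a band and sustain growth.

Let occupancy be phosphorylated/(phosphorylated + unmodified). As a simple model, at kinase level x it is

p(x) = b + Ax/(K + x),

where b comes from other kinases, A is this kinase's maximum contribution and K is the level giving half of it.

With parental level P, the desired effect is p(P) − p(0) = AP/(K + P). A control at level rP yields ArP/(K + rP). Dividing gives the share you observe:

r(K + P)/(K + rP).

For a site needing very little kinase, K is tiny and the share approaches one. For a site needing plenty, it approaches r. Thus a control at one tenth of normal can show nearly the whole effect at an excellent substrate and about a tenth at a poorer one. Replicates share the same r, so averaging cannot help. You must measure it.

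1. Grow parental cells, several controls and the knockout together. Read r from one blot containing serial dilutions of parental lysate, corrected for loading.
2. Measure occupancy in the knockout, the parental cells and controls with r near one. Simply dividing the old differences by r fails because K is unknown.
3. Confirm several established substrates, since any single one may have a tiny K.
4. Restore the kinase in steps up to P, and deplete it acutely in parental cells, to separate dosage from clonal adaptation.

Until r is known, an unchanged site remains a possible target at normal kinase levels. Evidence for low expression in selected controls is thin and its frequency is unknown, but step 1 settles it for these clones.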